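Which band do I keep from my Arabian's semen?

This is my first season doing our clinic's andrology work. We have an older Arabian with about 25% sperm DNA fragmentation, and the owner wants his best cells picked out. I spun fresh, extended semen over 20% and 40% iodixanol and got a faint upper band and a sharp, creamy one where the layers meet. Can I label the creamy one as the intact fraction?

That label would pass off a mixture as selected sperm. Your 40% merely cushions the cells, dead and fragmented ones included, so fragmentation has probably barely changed. Good sperm differ by floating on roughly 30% (1.163 g/ml).

Start again, mixing extended semen half and half with 60% iodixanol. Pipette 2 ml of 40%, then 2 ml of your mixture, then 2 ml of 20%. Give it 20 minutes at 1,000 × g. Skim off the top band and keep the middle one, where 20% meets 30%. You may lose most of his sperm. Validation is sparse, so retest fragmentation before labeling anything.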